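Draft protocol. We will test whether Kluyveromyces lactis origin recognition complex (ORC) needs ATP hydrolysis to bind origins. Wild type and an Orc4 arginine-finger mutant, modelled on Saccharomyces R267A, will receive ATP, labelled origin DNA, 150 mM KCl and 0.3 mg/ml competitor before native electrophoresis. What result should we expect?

Comments. One alteration is being trusted to remove just one activity. Where activities share components, several can fail together, and the intended one gets the blame. Chelating calcium from bacterial spores likewise makes a calcium germination signal look essential, probably by also removing a trace cofactor.

Here the substitution may weaken binding directly, so I suspect a faint mutant band that would falsely implicate hydrolysis. In this buffer, Saccharomyces R267A lacks the sevenfold stimulation of binding by ATP, despite footprinting normally in milder conditions. Your species needs checking.

1. Suppress hydrolysis using wild type with ATPγS, which supports normal binding in Saccharomyces.
2. Test both proteins with ATP, ATPγS and no nucleotide.
3. If wild type binds with ATPγS where the mutant fails, don't attribute that failure to lost hydrolysis.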